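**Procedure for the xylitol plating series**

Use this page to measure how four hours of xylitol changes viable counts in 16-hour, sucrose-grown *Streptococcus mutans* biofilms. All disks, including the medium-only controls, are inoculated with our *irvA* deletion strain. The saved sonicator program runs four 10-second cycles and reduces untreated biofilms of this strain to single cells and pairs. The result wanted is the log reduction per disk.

1. **Confirm the strain on the stock label.** In cells with an intact stress pathway, xylitol can make a biofilm harder to disperse, apparently by inducing a lectin that attaches cells to glucan. Sonication must then be calibrated on the toughest treated group. That response requires *irvA*, which this strain lacks, so the saved program is appropriate.
2. **Run the usual four cycles on every disk, keeping the tubes ice-cold.** Treated and control biofilms should come apart alike. Additional cycles would add time and heat with no expected benefit.
3. **Mix, dilute serially and plate promptly.** Consistent handling keeps settling and holding time from affecting the comparison.
4. **Calculate colony-forming units per disk.** Multiply colonies by the dilution factor and the suspension volume, then divide by the volume plated.
5. **Subtract the mean treated log10 count from the mean control log10 count.** Read the difference in the ordinary way, as a reduction in recoverable living cells, because xylitol is not expected to leave extra aggregates in this mutant.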